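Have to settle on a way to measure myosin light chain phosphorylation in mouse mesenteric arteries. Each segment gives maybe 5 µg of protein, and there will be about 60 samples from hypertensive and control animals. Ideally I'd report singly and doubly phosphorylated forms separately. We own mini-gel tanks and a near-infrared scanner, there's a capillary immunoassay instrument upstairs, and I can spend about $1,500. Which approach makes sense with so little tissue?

Use Phos-tag mini-gels probed for total light chain. They separate unphosphorylated, singly and doubly phosphorylated forms in one lane without needing a loading control, and the reagents should fit your budget.

1. Freeze segments in dry-ice-cold acetone with 10% TCA and 10 mM DTT, under matched conditions, because phosphorylation changes within seconds.
2. Wash in acetone with DTT, dry, and extract for about two hours with shaking in 25 µL of EDTA-free SDS sample buffer.
3. Load 1 to 2 µg on 12% gels with about 50 µM Phos-tag and 100 µM manganese chloride, mixing groups on each gel. Omit prestained ladders, which distort bands.
4. Soak gels in transfer buffer with 10 mM EDTA, then without, and transfer to 0.2 µm low-fluorescence PVDF.
5. Scan and report each band as a fraction of the lane's summed bands, treating the animal as your replicate.

Pilot a dilution series on spare arteries, including relaxed and calyculin A-treated segments to identify the bands. The doubly phosphorylated form may be undetectable at rest. If all bands are faint, use a biotinylated secondary with fluorescent streptavidin.

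The capillary instrument is a good fallback only if it separates by charge, since size separation won't resolve these forms. Urea-glycerol gels are cheaper but usually need more tissue.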